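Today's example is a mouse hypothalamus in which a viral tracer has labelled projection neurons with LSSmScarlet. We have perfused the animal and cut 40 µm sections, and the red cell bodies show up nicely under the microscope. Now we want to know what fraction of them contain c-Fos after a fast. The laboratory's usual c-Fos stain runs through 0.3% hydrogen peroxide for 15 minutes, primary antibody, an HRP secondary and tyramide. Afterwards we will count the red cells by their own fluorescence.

Follow that recipe and you may have no red cells to count. Even 0.3% peroxide can extinguish LSSmScarlet in 15 minutes at room temperature, and its acid-resistant relatives are vulnerable too. So please remember that the bottom of the usual range offers no safety. Leave out the peroxidase block and detect c-Fos with a far-red fluorescent secondary, which requires no peroxide. The exact loss in fixed tissue is uncertain, so photograph one field before and after your revised stain, at identical settings, and confirm that the faint neurons remain.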